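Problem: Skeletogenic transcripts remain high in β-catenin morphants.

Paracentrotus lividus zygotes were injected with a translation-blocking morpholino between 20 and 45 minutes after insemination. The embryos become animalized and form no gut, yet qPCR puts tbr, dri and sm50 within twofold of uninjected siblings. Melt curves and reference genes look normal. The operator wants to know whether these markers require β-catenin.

The usual first response is to raise the dose, but extra morpholino cannot remove protein that has already been made. In this species, about 20 minutes of translation after fertilization supplies enough β-catenin for near-normal skeletogenic qPCR readings. Endoderm needs around 8 hours of production, so the gut still fails.

Remedy: Keep the dose and move the injection to the unfertilized egg. Run later-injected and uninjected siblings alongside, and harvest at late blastula and mesenchyme blastula. Include foxA and gcm, since a fall of more than twofold in the later group shows that the reagent is active. Stain for tbr by in situ hybridization too. After a late block, look for fewer, patchy positive cells that stay in the epithelium, a defect that bulk RNA can hide.

Interpretation: These markers do require β-catenin and should disappear when the block precedes fertilization. Both injected groups will look animalized, so judge them by expression.

Caution: The timing comes from limited photorelease data and is inferred for direct injection. Your sibling groups test that inference. Readings within twofold can also conceal modest reductions.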